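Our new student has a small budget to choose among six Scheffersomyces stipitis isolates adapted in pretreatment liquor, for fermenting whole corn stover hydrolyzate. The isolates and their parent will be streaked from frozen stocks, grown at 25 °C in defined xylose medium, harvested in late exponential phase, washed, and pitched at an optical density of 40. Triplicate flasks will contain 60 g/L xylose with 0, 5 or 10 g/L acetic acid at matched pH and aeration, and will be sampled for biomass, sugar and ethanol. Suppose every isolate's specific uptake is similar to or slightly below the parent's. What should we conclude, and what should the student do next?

It would be tempting to say that adaptation achieved nothing, but we should consider what these flasks leave the cells to do. Matched pH makes the acetic acid challenge comparable, and harvesting at the same phase removes most differences in culture age. Washing and growth without liquor could erase temporary acclimation, but we want a heritable improvement, so that is no flaw.

The heavy pitch does more than speed up the assay. At an optical density of 40, cells need little growth and probably compete for oxygen, so specific uptake could be set by the flask's oxygen supply. An isolate that grows better under inhibition might then look ordinary.

The xylose in the preculture seems more important still. Besides feeding the cells, it induces their xylose transport and metabolism, so every strain arrives already equipped. In whole hydrolyzate, glucose comes first and represses that machinery. The cells must then build it in the presence of acetic acid, other inhibitors and the ethanol they have just made. That transition is a likely place for the parent to stall, and our assay skips it. We also omit the furans and phenolics to which the isolates may have adapted. We cannot be sure any isolate handles these better, but similar uptake is just what we could see even if one did, and a slight deficit could be noise or a small cost of adaptation.

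We should conclude only that the isolates show no uptake advantage when dense and already induced, and discard none. The student should spend the remaining money comparing all six with the parent in the actual whole hydrolyzate, in triplicate, using glucose-grown cells at the pitch intended for the process. Sampling those 21 flasks through glucose exhaustion and well beyond will show the delay before xylose use, the xylose left over and the ethanol made. We will choose on ethanol at the intended harvest time, with the shorter delay breaking ties.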